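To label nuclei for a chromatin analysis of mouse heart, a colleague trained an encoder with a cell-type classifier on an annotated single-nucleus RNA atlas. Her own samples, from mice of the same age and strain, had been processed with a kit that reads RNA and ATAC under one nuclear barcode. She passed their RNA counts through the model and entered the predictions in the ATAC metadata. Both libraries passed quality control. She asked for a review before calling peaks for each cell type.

A hurried verdict would reject these labels because the encoder was trained with RNA supervision, and that would be a mistake. The concern applies when unpaired ATAC cells get their identities from their positions in a joint RNA–ATAC embedding. There, an added RNA classification loss usually fails to help and can reduce accuracy, notably in GLUE. The sensible default in that setting is to align without labels and then let nearby RNA cells vote.

Here, each nucleus has its own transcriptome. The model learned from RNA and made predictions on RNA, and the barcode carries each prediction to the matching chromatin profile. There is no learned alignment between modalities for the label loss to weaken, so her supervised classifier is an appropriate tool.

She should finish in the ordinary way. That means confirming that barcodes were joined within each sample, checking that the predicted types express their known markers, and setting aside doublets and low-confidence calls. She can then pool ATAC fragments by cell type and call peaks as planned.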